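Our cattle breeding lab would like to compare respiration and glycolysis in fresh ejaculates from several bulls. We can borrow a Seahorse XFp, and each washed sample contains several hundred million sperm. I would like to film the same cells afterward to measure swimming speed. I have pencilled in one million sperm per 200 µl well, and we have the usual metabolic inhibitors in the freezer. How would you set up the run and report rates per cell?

Leave the sperm unattached and test much heavier loads, centred on eight million per well. The XFp reads a temporary 2 µl chamber, so your proposed million would put only 10,000 cells under measurement, whereas eight million provides 80,000. With mouse sperm, that density gives stable rates because mixing restores oxygen between readings. It is not an established optimum, and bull sperm need their own titration.

1. Prepare sperm at 100 × 10⁶/ml using wide-bore tips. Finish any bicarbonate-dependent capacitation first.
2. Add 40, 80 or 120 µl to duplicate uncoated wells, leaving two blanks.
3. Centrifuge at 1,300 × g for one minute in each plate orientation.
4. Replace the supernatant with 200 µl of modified Tyrode's medium at pH 7.4 and 37°C, with NaCl replacing HEPES and bicarbonate. Resuspend the cells and fill the blanks.
5. Equilibrate for 12 minutes, then run cycles of two minutes mixing, one waiting and three measuring. Discard the first two cycles and average the next four.
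6. Choose a load with a clear signal, no drift and full recovery of raw oxygen every cycle. If recovery falls short, mix longer or load fewer cells.
7. For basal respiration, subtract the oxygen consumption left after rotenone plus antimycin A, starting at 1 µM each. For glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, remembering that respiratory CO₂ also acidifies. Keep wells intended for filming free of drugs.
8. Mix each well after the run and count 10 µl. Calculate rate per sperm = measured rate / (sperm per µl × 2 µl).

That denominator is essential, since the whole well's count would understate rates about 100-fold. It assumes even dispersion, so check for settling, which inflates the result. Motility after this procedure has not been established, so film recovered sperm alongside an aliquot kept warm for the same time.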